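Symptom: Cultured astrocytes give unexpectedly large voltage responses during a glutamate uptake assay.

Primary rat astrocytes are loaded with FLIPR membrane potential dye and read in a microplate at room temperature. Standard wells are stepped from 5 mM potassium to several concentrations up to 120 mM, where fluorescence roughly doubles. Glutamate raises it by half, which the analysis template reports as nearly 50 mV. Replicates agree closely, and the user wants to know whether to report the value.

A mere doubling across a 24-fold potassium increase is the warning sign. Nernst predicts about 80 mV for that step, whereas doubled fluorescence usually represents 25–30 mV.

Likely cause: Potassium may not dominate the potential in this culture, whatever the cell type's reputation. Crediting the standards with too much depolarisation can inflate results twofold or more.

Diagnosis: Subtract background, confirm constant dye and quencher, and take plateaus at about 30 seconds. Fit ln(F/F0) = a + |z| × ln(K/5) above 10 mM, where F0 is baseline and z is the dye's apparent charge, normally near −0.7. These readings imply a magnitude around 0.2.

Remedy: If |z| stays well under 0.6, withhold the value until it is checked electrically, ideally by perforated-patch clamp with imaging. The expected charge comes from sparse single-cell work with the blue dye and may differ in plates. With a sound slope, use ΔV = (25.4 mV/|z|) × ln(F/F0). Potassium-dominated cells can give errors of only about 10%.

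Caution: Substituting Goldman-Hodgkin-Katz voltages with literature permeabilities can reverse the error. Suspect underestimation if |z| reaches 1.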